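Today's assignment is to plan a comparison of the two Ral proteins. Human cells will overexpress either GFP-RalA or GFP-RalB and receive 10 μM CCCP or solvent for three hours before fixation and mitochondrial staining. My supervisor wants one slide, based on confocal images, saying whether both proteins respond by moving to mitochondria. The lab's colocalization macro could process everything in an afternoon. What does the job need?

A rushed slide would call RalA unresponsive when it has moved. After CCCP, both proteins mainly form puncta alongside mitochondria, and working experience with RalA is that overlap overlooks them. So I'll first look at each protein under each treatment and trace both channels across mitochondria. The macro can handle any condition whose peaks coincide. I expect offset peaks with CCCP, and there I'll score proximity by how much the two binary masks occupy the same small windows. I'll process the solvent controls identically and label any increase "relocalization near mitochondria".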